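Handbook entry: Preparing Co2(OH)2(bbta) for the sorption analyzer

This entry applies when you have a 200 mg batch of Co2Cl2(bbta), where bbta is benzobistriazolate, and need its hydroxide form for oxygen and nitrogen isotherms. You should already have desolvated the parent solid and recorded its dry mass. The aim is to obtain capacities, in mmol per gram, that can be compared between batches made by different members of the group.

The customary reagent is aqueous KOH, but it can leave considerable Co(OH)2 mixed with the product, probably because concentrated hydroxide removes cobalt from the linker. Such a mixture can be chloride-free and show framework reflections while adsorbing too little per gram. Steps 2 and 3 matter most.

1. Collect a powder pattern of the desolvated parent, so that you can recognize new peaks later.
2. In a fume hood, cover the 200 mg with 200 mL of 1 M aqueous ammonia. Cap it and leave it for 24 hours at room temperature. No inert atmosphere is specified. Since [OH⁻] ≈ √(Kb × C) and Kb = 1.8 × 10⁻⁵, the solid meets only about 4 mM hydroxide, which the ammonia replaces as it reacts.
3. Filter and renew the solution twice, for three full soaks. Large, fresh volumes carry chloride away.
4. Leave the solid in room-temperature water for three days, changing it daily, to remove base. Keep going if the liquid remains basic.
5. Filter and rinse with methanol to displace water. The powder should be yellow-orange.
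6. Empty the pores under vacuum at 160 °C for 12 hours. Keep the solid under nitrogen afterward, because it binds oxygen.
7. Measure chlorine to confirm exchange. It can fall below 0.01 wt%, and an appreciable residue calls for another ammonia soak.
8. Assess purity separately. Co(OH)2 diffracts near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Fluorescence can mask weak peaks and amorphous matter escapes detection, so also compare with the calculated 23.25% C, 1.30% H and 27.11% N. Low carbon and nitrogen suggest inorganic material or water.
9. Confirm performance. Expect a BET area around 1470 m²/g, one O–H stretch near 3648 cm⁻¹, and roughly 7.6 mmol/g of O2 at 195 K and 1 bar.

Evidence against KOH is limited and inconsistent between laboratories, and this recipe may not be optimal, so verify every batch.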